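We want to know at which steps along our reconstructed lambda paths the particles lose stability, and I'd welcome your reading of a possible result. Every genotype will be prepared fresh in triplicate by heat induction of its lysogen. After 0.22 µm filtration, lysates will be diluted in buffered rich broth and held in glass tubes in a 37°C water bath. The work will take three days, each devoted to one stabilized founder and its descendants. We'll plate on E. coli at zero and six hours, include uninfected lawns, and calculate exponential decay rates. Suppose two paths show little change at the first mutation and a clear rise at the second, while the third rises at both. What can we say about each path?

In the first two paths, the main loss of particle stability comes at the second mutation, and the first has little detectable effect. In the third, stability is lost in two stages, with each mutation making the particles decay faster than their immediate predecessor.

The reason is that a higher decay rate means a faster loss of infectivity at 37°C, so the step at which the rate rises is the step at which stability falls. Each rate comes from the ratio of a lysate's six-hour titre to its own starting titre, which removes differences in yield between preparations.

Spreading the work over three days might seem to invite trouble, since the bath, broth or plating cells could differ slightly between days. To create or hide a step, however, that variation would have to fall between a genotype and its predecessor. Here each founder is prepared and assayed alongside its own descendants, so a slightly harsher day affects the whole path together. It could alter the absolute rates, but it would not plausibly move the rise from the first mutation to the second. Your question rests on these comparisons within a day, and the triplicate lysates supply the error for them.

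For each replicate, calculate the rate as the natural log of the starting titre divided by the final titre, then divide by six hours. Plot the rates in mutational order for each path, and report the change at each step with its confidence interval. For the first mutation in the two similar paths, that interval will show how large an effect could have gone undetected.

Describe each effect in the background where it was measured. Two paths retain roughly their founder's stability through the first mutation and lose it on adding the second, while the third is destabilized at both steps.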